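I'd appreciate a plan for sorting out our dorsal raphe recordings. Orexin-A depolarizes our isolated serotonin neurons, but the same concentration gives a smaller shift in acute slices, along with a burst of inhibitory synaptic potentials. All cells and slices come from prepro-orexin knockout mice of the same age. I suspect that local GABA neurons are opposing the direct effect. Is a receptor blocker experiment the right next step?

A response to an added modulator measures only what the dose contributes beyond the amount already present. In tissue that makes a saturating supply, it can therefore be tiny, and you would suppress production before testing the circuit. Your knockout mice make no orexin, so that explanation is excluded. Go ahead with the blockers.

1. Assign slices to GABA-A and GABA-B antagonists or to vehicle for the same period. Confirm that the antagonists remove the inhibitory events.
2. Let the voltage stabilize, and bring cells to comparable starting potentials.
3. Give your usual orexin concentration once per slice. Measure between spikes at fixed times, subtract the predose potential, and compare the two groups directly.
4. Check that the antagonists leave the response of isolated neurons intact. Avoid substituting cadmium or low calcium, which can alter the cell's own response.

A larger depolarization under blockade would support your idea of opposing GABA input. The burst of synaptic events alone does not establish it. If the gap remains, examine peptide penetration into the slice and changes caused by isolating the cells.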